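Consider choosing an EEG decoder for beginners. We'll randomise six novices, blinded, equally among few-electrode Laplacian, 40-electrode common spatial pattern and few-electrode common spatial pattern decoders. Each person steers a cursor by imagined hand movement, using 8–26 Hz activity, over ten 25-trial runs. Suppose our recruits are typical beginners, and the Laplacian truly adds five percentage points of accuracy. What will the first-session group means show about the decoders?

Six novices split three ways gives us just two people per decoder, and beginners differ enormously in how well they modulate their sensorimotor rhythms. On a two-target task, some stay near the 50% chance level while others exceed 90% in their first session. As a rough estimate, we can put the standard deviation between people at 15 percentage points.

Each group mean then has a standard error of about 11 points, and the difference between two groups has one of about 15, three times the advantage we hope to see. Our 250 trials fix each person's accuracy to within a standard error of roughly three points, but more trials cannot average away the differences between people. Randomisation and blinding protect us from bias, yet leave this noise intact.

The group means will therefore mostly show which decoder happened to receive the more capable users. Gaps of 10 or 20 points in either direction would be unremarkable. If the other two decoders are equally good, the Laplacian will come top a little under half the time, compared with a third by luck alone.

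Detecting five points reliably with separate groups would take roughly 140 people per decoder. We would do much better to have everyone use all three in counterbalanced order, so that each person serves as their own control, and to set the number of recruits from the variability of those paired differences.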